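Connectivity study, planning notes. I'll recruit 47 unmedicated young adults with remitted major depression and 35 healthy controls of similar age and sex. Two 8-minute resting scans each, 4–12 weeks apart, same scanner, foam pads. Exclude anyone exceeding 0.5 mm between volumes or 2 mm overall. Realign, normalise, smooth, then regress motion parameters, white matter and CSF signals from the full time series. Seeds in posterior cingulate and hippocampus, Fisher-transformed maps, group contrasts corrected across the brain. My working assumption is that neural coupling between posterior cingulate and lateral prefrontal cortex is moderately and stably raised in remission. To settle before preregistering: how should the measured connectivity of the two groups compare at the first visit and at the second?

Let's draw the measured correlation as neural coupling plus whatever else the two regions share. The first candidate is head motion, which can survive regression and, because people move in characteristic ways, repeat across visits. To erase or mimic a moderate effect, though, it would need to differ appreciably between groups. We have unmedicated, remitted young adults, similar controls, padding, strict exclusion limits and regression of motion and tissue signals. A large imbalance is unlikely, and we can check by comparing mean framewise displacement and including it as a covariate.

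Next we add measurement noise. Eight minutes gives only modest reliability for one connection, so individuals will shift between visits, but that does not systematically move the group means. If we take a rough observed effect of 0.5 standard deviations, 47 versus 35 people gives a standard error of about 0.22 and a t value near 2.2. That usually gets the direction right, but often misses whole-brain correction. Also, if we select the strongest cluster at the first visit, its effect will be inflated and will probably shrink at the second. We recruited on history rather than on connectivity, so an independently defined region avoids that problem.

Under our assumption, we should preregister higher posterior cingulate to lateral prefrontal connectivity in the remitted group at both visits, by a similar amount, with no expected group-by-visit interaction. We should make the primary test a predefined prefrontal region averaged over both visits, and judge stability from the effect estimates, since corrected maps may differ by chance.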